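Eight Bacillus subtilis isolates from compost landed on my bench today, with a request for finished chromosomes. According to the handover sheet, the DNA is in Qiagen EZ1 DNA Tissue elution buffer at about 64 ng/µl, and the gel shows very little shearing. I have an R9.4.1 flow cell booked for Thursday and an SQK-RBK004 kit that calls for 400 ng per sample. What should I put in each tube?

Getting to 400 ng would take over 6 µl, which is three times the volume above which EZ1 eluate reportedly starts inhibiting the rapid preparation. Sodium azide is the suspected culprit. I would rather be short of DNA, so I will pipette 2 µl and add 5.5 µl of nuclease-free water. That makes 128 ng. Roughly 125 ng can be enough to close a chromosome, so I can skip cleanup. Since the ceiling is unverified, I will give larger volumes of one extract their own barcodes and compare yields.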